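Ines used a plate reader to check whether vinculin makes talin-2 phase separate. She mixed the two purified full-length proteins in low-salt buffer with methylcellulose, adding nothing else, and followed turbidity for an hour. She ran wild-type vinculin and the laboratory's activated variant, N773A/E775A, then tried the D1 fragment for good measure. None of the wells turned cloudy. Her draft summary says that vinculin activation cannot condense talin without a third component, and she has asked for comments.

That summary would turn a limitation of the constructs into a false claim about vinculin. None of the wells contained a full-length protein with both head–tail contacts disrupted. Wild type keeps both, and N773A/E775A keeps one, which is enough to prevent condensation of closed talin-2. D1 is no substitute, probably because binding without bridging builds no network. Clear wells are expected in all three cases, whatever instrument reads them.

Ines should add K944Q/R945Q/K1061Q to full-length N773A/E775A vinculin and repeat the plate. She should premix it with talin-2, dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, and match carried-over salt across wells. Equimolar concentrations of 1 to 6 µM, read after an hour at room temperature, are a reasonable first guess. Each protein alone and the fivefold mutant with A50I, which blocks talin binding, should serve as controls.

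Aggregates also scatter light, so she should inspect any cloudy well for round, fusing droplets. Her conclusion should name the construct and buffer, since the requirement may differ elsewhere.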